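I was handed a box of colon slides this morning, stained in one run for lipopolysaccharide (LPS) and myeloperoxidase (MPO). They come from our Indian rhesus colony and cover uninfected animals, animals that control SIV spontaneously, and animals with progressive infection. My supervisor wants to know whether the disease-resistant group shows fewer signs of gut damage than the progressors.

All three groups are rhesus, so my uninfected animals supply the right baseline. These stains can mislead across species. Healthy African green monkeys, for instance, stain like some chronically infected rhesus despite intact epithelium and nearly clean peripheral nodes. That comparison would need separate baselines, epithelial tracing and distant nodes. Within rhesus, increases remain useful signs of damage, so I will score as usual. I will calculate 100 × positive area / tissue area, average 9–12 fields at 200× per animal, and compare the three groups.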